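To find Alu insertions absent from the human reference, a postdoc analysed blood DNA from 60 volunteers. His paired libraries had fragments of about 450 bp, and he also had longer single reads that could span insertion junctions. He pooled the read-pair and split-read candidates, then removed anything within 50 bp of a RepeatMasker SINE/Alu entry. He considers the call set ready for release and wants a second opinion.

Two sources of error survive this filter. Selecting SINE/Alu misses 7SL RNA, the ancestor of Alu, which RepeatMasker classes as srpRNA. Its reads can match the consensus, so exclude all calls within 200 bp of 7SLRNA entries.

Also, unusually long or short fragments touching reference Alus look discordant and place false calls well past 50 bp. For pair-only calls, widen the Alu pad to one fragment length per side, cautiously an upper percentile. Exempt calls backed by long, uniquely anchored split reads to preserve real insertions. These widths are provisional, so check them by plotting call density against distance.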